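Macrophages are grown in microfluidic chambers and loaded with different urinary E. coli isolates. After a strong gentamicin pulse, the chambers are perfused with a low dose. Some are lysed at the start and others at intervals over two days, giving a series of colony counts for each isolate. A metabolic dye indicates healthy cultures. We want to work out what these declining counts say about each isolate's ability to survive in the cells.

Let N be the live intracellular population. Bacteria divide at rate g, are killed at rate k, and exit alive at rate r. For constant rates,

dN/dt = (g − k − r)N, so N(t)/N(0) = exp[(g − k − r)t].

Killing and exit enter identically, so no series of lysates can separate them. Bacteria that exit are killed by gentamicin or swept away. The dye cannot supply r either, because a few dying cells can eject bacteria while the average stays normal.

Small losses compound. Losing a tenth every two hours would leave 0.9¹², or about 0.28, after a day. Losing a hundredth would leave about 0.89. That is a threefold gap with identical killing, so exit needs its own measurement.

1. Wash, lyse and plate baseline chambers after the pulse to obtain L0.
2. Maintain separate chambers in low-dose gentamicin for each harvest.
3. Two hours before harvest, flush at least twice, plating the last flush to check for leftover bacteria. Fill with antibiotic-free medium and stop the flow.
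4. Recover all the medium before any rinse and plate it, concentrating if needed, to obtain S.
5. Lyse and plate that chamber to obtain L.

S represents release only if bacteria have not multiplied outside. How soon they resume division is uncertain, and optical density can miss the onset. Test every isolate in this medium by microscopy or timed plating of macrophage-free supernatant, and shorten the window if it divides.

Now calculate retention, L/L0, release fraction, S/(S+L), and total recovery, (S+L)/L0. Rank by retention with release alongside. Low retention supports clearance only when release is also low.

Since S omits everything lost before the window, an unchanged ranking after adding it does not exclude bias. Sample several windows before estimating cumulative loss, and image the chambers to distinguish ejection from detachment of infected cells.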